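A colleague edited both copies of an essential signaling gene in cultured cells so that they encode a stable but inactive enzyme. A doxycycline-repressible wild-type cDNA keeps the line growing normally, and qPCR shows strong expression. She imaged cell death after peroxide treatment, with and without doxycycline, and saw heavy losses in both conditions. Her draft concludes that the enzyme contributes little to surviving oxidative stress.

The cells without doxycycline still make inactive enzyme from both endogenous alleles. It can compete with the cDNA's product, which may be scarce despite abundant transcript. A supply that supports routine growth can fail under peroxide, so her comparison may be between a partial and a severe loss of function. She should repeat the challenge using heterozygous sister clones that carry the same construct and retain one native wild-type allele as controls. If those survive while the rescued homozygous cells die, the rescue is incomplete and her draft understates the enzyme's role.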